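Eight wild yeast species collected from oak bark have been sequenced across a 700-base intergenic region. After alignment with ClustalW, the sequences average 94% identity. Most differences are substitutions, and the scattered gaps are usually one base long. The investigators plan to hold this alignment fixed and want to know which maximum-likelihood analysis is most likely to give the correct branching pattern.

Start with how the sequences arose. Substitution changes a base, deletion removes it, and insertion creates a position with no earlier ancestor. Each true column thus holds only homologous bases and originates at most once. A single-residue indel model builds in these facts and multiplies the probabilities of the columns. Given true columns, it extracts useful evidence from shared gaps.

The investigators' columns have passed through a further process. ClustalW pays penalties for gaps and often prefers a mismatch, which fuses positions of separate origin. The model must give each fused column a single origin, so it supplies a false history. These errors concentrate around gaps, exactly where its extra information lies. Long identical stretches elsewhere raise the identity without repairing them.

It follows that 94% identity is no safeguard. Expect the topological gain to vanish or become a slight loss, and default to gaps as missing data. Relative branch lengths can still benefit from the indel model and should be judged separately.

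The argument does not fix the margin, and evidence for it is limited. A fair check must reproduce both evolution and alignment:

1. Tabulate the observed gap lengths, because the model counts a long gap as many events.
2. Simulate many eight-species families of 700 bases on known trees, saving the true alignments.
3. Delete the gap characters and run ClustalW with the settings used for the yeasts. This step matters most, since omitting it flatters the indel model.
4. Tune the simulation until identity and gap content match the real data after realignment.
5. Analyse both versions with both treatments. Let I and M be the fractions of correct topologies with indels modelled and gaps missing.
6. For each version, compute D = 100 × (I − M) / max(I, M), and resample the simulated trees with replacement for an interval.
7. Switch to the indel model if D is clearly positive after realignment. A few percent either way says little about this particular yeast tree.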